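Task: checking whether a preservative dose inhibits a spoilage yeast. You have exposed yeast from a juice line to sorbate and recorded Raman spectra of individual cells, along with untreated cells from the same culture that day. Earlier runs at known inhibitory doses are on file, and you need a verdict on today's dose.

Judge each cell separately, then vote. Subtract the same-day control mean from every normalised spectrum, controls included. Train a radial-kernel support vector machine on archived differences, labelled untreated or inhibited, and accept the dose if most new cells score as inhibited.

Near the inhibitory threshold, some cells may gain intensity where others lose it, while the rest stay unchanged. Averaging then makes a working dose look useless, and a linear boundary cannot separate both extremes from the middle. This is unproven for sorbate, so check against growth on held-out days.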